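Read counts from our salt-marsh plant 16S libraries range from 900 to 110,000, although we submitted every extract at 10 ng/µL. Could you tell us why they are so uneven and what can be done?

Most likely, the extracts amplified unequally and pooling didn't compensate. Equal total DNA doesn't mean equal amplifiable bacterial DNA. Ask the facility for library yields before pooling, then run 16S qPCR on a few good and poor extracts, neat and diluted 1:10.

1. If dilution helps, suspect polyphenols or humics. Reamplify diluted extract with 0.4 µg/µL BSA, or use an inhibitor removal column.
2. If amplification is late and dilution adds about 3.3 cycles, template is scarce. Use more, or re-extract.
3. If poor samples yielded good libraries, check for primer dimers, then requantify, repool and resequence.

Remove chloroplast and mitochondrial reads before choosing repeats. Samples retaining 5,000 to 10,000 reads are usually adequate. If repeats aren't possible, drop the shallowest and rarefy for diversity comparisons, checking that losses aren't concentrated in one group.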